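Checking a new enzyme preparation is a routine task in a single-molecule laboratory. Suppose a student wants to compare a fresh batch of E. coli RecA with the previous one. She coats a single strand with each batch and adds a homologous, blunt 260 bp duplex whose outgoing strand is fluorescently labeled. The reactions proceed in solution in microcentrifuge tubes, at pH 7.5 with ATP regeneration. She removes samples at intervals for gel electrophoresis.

Short blunt duplexes react poorly when immobilized for force-free tethered particle assays, which is why those targets are given 35–40-nucleotide single-stranded ends. Here the DNA reacts in bulk solution, where blunt duplexes do exchange, so the student should keep her substrate. She stops and deproteinizes each sample, runs a native gel, and divides the displaced-strand signal by the total signal in the lane. After subtracting a RecA-free blank, she plots that fraction against time and compares the initial rates and plateaus of the two batches at equal protein concentration.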